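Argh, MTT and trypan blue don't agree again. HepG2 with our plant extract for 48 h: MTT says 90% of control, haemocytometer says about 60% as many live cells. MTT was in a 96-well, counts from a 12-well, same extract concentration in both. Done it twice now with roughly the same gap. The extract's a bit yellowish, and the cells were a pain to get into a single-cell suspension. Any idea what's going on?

My bet is that the MTT is reading high. Plant extracts often contain polyphenols and other antioxidants that reduce MTT by themselves, and stressed cells can also make more formazan per cell. The yellow colour matters less, as it should absorb little at 570 nm.

The quickest test is to incubate medium, extract and MTT without cells, alongside a vehicle blank, then solubilise and read as usual. If it goes purple, you have interference. In future, remove the extract and rinse gently with warm PBS before adding MTT at 0.5 mg/mL in fresh medium for two hours. A clean blank doesn't rule out more formazan per cell, though.

Next I'd suspect the counts. HepG2 clumps are easy to undercount, and if treated cells clump more or wash off more readily, you'd get the same gap each time. Keep the medium and rinse, give the cells 5 to 10 minutes in trypsin-EDTA, pipette well and pool everything. Check that the well is empty, then count at least 200 cells per sample.

The plate formats could also differ in earnest. If the 96-well controls are confluent by 48 hours, their signal plateaus and the treated wells catch up. Match cells and medium volume per cm², remembering that a 12-well has about 11 to 12 times the area. Around 5,000 to 8,000 cells per 96-well is a reasonable start.

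To settle it in one run, seed two identical 96-well plates and do washed MTT on one and SRB or Hoechst nuclear counts on the other, since neither needs trypsin or metabolism. If that plate gives about 60% and MTT stays high, drop MTT for this extract, and avoid resazurin and CCK-8, which can suffer similarly. If both give 90%, look to the counting or the 12-well setup.

Do note the percentage of blue cells, too. Fewer cells with hardly any blue ones, floaters included, suggests slowed growth more than killing.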